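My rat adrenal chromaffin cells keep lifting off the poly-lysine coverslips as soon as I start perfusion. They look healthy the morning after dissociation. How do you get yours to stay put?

The likeliest problem is that poly-lysine alone gives chromaffin cells too weak a grip, so I would add laminin. Coat acid-washed glass with 0.1 mg/mL poly-D-lysine for an hour, rinse three times with sterile water and dry. Then apply 10 to 20 µg/mL laminin for two hours at 37 °C, and keep it wet until plating. Collagen is a cheaper alternative.

Plate the cells in a 30 to 50 µL drop and let them settle for an hour in the incubator before gently adding medium. Recording at 48 hours often helps too.

Next, watch how they leave. If they go with the first surge or mainly near the inlet, the flow is responsible. Prime the lines, aim the inlet at the chamber wall, and ramp from about 0.3 to 1 mL/min. Prewarm solutions to limit bubbles and keep the bath level steady, because a passing air interface strips even well-attached cells.

If they drift when you merely swirl the dish, even on laminin, suspect overdigestion. Shorten the enzyme step by about a quarter, particularly any trypsin, and wash in serum-containing medium.

Should they still lift, Cell-Tak is a good fallback. Try it on a couple of coverslips in your next preparation so that one dissociation settles the choice.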